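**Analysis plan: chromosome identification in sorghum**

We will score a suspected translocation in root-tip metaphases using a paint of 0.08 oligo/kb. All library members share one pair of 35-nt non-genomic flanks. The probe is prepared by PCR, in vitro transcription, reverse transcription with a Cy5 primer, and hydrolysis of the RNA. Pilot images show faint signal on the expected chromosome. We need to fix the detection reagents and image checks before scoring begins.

The number of secondary oligos depends on which strands reach the slide. When a PCR product is hybridized directly, both strands bind the chromosome and expose four different flanks, so full coverage takes both flank sequences and both reverse complements. Our preparation ends with reverse transcription and RNA removal, which leaves one strand with two flanks. Additional complementary secondaries would have no probe sites to bind.

We will therefore use the usual two secondaries, each complementary to one flank of the cDNA. They will be 33-mers that skip the 2 nt nearest the genomic segment and carry Cy5 at both ends. With the primer dye, this already allows the maximum of 1 + 2 × 2 = 5 dyes per strand. Probe and secondaries will be denatured together and left on denatured slides overnight at 37°C.

After washing, slides with and without secondaries will be photographed at one exposure. We will titrate against background and begin scoring once the arm with the fewest oligos can be traced. Dark repetitive regions lacking oligos will not count as breakpoints.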